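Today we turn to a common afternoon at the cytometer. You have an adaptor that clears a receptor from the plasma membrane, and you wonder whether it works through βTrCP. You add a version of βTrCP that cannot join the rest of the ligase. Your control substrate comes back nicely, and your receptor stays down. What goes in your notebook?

Write "inconclusive." That construct can rescue a control and still miss a truly dependent receptor, however far you titrate it. We know this happens, though not how commonly. To get an answer, remove both βTrCP genes and put them back one at a time. You are looking for downregulation that fades and then returns. Why one at a time? Adaptors can be choosy: HIV-1 Vpu degrades CD4 and tetherin chiefly through βTrCP2. Then compare your adaptor with its ligase-binding mutant in each line. They should behave alike in the knockout, provided the mutation hasn't cost it other partners too.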